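Play the same sounds to a listener and a neural network, and ask which layer best matches a patch of cortex. New listeners give much the same answer. Now swap a metric that reweights the network's features for one that doesn't, and the winning layer often changes. Repetition tells you nothing about a choice that you never varied.

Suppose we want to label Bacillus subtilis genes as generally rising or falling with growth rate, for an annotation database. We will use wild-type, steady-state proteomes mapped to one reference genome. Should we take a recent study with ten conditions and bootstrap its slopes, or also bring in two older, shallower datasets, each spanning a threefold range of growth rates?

Our bootstrap is like recruiting more listeners, while the study, with its own instrument and media, is the metric left unchanged. Expect something like a third of genes to switch sign in a second dataset, whether from noise or real regulation. We would publish confident labels, and any genome-wide pattern drawn from them might vanish or reverse.

So bring in the older data. The two brain metrics ask different questions and are reported side by side, but we want an average across environments, so we can merge our estimates. Fit log copy fraction against growth rate within each dataset, then average each gene's slopes with inverse-variance weights. Print sign agreement beside each label. For any trend across genes, rebuild the values from about 100 random subsets of conditions at several sizes, and see whether it is still gaining strength.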